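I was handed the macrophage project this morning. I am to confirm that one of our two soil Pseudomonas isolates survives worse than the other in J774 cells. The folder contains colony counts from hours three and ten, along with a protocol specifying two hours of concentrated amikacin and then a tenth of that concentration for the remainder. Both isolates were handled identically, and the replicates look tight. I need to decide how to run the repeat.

I should leave amikacin out once the kill is finished. The cells pinocytose it, so the weaker survivor could merely be the more susceptible isolate, however identical the handling. I'll wash three times, lyse baseline wells, and keep the rest completely antibiotic-free until hour ten, then divide final counts by baseline. Regrowth becomes my worry, so I'll plate supernatants throughout and check that they stay far below the lysates. I can't predict the drug's effect on these isolates, but a few wells run the old way will reveal it.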